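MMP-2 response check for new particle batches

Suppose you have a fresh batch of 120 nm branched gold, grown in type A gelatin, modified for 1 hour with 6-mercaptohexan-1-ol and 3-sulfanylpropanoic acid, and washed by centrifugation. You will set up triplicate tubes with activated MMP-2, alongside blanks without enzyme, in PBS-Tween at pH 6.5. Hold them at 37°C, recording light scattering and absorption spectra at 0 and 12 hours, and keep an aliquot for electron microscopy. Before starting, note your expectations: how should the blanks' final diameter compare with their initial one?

Gelatin forms a hydrated shell that holds the gold particles apart. MMP-2 digests this shell, allowing the thiol-modified surfaces to meet and aggregate, whereas the blanks keep theirs. Bulk gelatin does melt at 37°C, but adsorbed chains are anchored at many points, so loosening their helices should not strip them from the gold. That steric protection also persists in PBS, and Tween further discourages sticking.

Expect the blanks' diameter at 12 hours to be essentially the same as at the start, around 120 nm within measurement scatter. Their absorption spectra should be nearly unchanged, and electron microscopy should show mostly separate, branched particles.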